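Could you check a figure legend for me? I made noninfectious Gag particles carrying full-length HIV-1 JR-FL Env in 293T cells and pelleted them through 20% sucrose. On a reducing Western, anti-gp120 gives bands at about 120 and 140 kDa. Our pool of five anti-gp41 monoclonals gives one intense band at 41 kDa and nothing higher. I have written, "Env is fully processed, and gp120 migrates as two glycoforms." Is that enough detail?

Change it to "gp120 and putative uncleaved gp160" for now. Precursor can run near 140 kDa, and pooled anti-gp41 antibodies can miss it while staining free gp41 intensely. Your legend could overstate cleavage by the whole upper band.

The key test is a parallel blot with 2F5 at 2 µg/ml, which binds the membrane-proximal external region of gp41. Confirm that your construct retains its epitope, and include known gp160 and Env-free particles. Even faint specific staining at 140 kDa, with none at 120, supports precursor. A blank counts only if a comparable amount of control gp160 shows up.

Next, digest denatured, reduced particles completely with PNGase F and probe with anti-gp120. Glycoforms converge near 60 kDa, whereas precursor adds a product near 90. Preferential binding of the lectin GNA to the upper band adds support.

If these agree, report a mixture of cleaved and uncleaved Env in the pellet, which also contains vesicles. Evidence for this antibody blind spot is thin, so let your own controls decide for JR-FL.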